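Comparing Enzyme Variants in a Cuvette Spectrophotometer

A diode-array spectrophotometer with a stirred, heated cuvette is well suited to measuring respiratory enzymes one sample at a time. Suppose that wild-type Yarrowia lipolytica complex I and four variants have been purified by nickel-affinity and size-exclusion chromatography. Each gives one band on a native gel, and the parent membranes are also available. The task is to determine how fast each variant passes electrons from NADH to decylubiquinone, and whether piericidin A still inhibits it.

Make the comparison with deamino-NADH (dNADH), even though the enzyme is purified. Yarrowia has an alternative NADH dehydrogenase, NDH2, that can survive both columns and escape notice on native gels. It reduces decylubiquinone and is insensitive to piericidin, so an inactive variant can appear both active and resistant. Complex I oxidizes dNADH, whereas NDH2 essentially does not.

No-enzyme blanks miss the contaminant, and carryover varies too much for a fixed correction. Subtracting the piericidin-insensitive rate could erase real resistance.

1. Examine every preparation by SDS-PAGE for an extra band near 60 kDa. Mass spectrometry can confirm its identity.
2. Equilibrate 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
3. Add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM. Prepare cuvettes with and without 1 µM piericidin A.
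4. Start with 200 µM dNADH, and repeat in fresh cuvettes with NADH. Piericidin-insensitive activity seen only with NADH points to NDH2.
5. Fit the linear fall in A340 minus A380. Activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme concentration in mg/mL).
6. Take inhibited wild type with dNADH as the baseline. A rate that matches it and is not lowered by piericidin is background. Consider resistance only if the inhibited dNADH rate clearly exceeds it, and confirm by titration.
7. Measure complex I content separately with 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide (APAD⁺). Include piericidin, add alamethicin for membranes, and follow A400 minus A450 (3.16 mM⁻¹ cm⁻¹).

Normalize to content only when activity exceeds background. In membranes with a quarter of the wild-type content, normalization quadruples the background and can suggest activity where none exists. Finally, an inactive variant may have lost a functional N2 iron–sulfur cluster, so calling a residue catalytic requires spectroscopic or structural support.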